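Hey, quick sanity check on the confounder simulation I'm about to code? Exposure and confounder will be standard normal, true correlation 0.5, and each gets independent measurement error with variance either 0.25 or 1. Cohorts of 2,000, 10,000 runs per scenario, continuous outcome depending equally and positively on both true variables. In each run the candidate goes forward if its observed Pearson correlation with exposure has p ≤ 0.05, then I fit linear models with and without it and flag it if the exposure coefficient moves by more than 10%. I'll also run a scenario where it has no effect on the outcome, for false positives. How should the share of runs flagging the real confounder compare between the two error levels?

Measurement error shrinks the observed correlation to 0.5/1.25 = 0.40 at the lower level and 0.5/2 = 0.25 at the higher. Could the screen then lose the confounder? With 2,000 people you only need a correlation of about 0.044, and even 0.25 is roughly nine standard errors above that, so it will pass essentially every time.

That leaves the 10% rule. Setting both true effects to 1 and calling the error variance v, the crude exposure coefficient is 1.5/(1 + v) and the adjusted one is 1.5/(1.5 + v). At v = 0.25, it falls from 1.20 to 0.86, or about 29%. At v = 1, it falls from 0.75 to 0.60, or 20%.

With outcome noise comparable to the effects, those changes vary by roughly two percentage points between runs, so both comfortably clear 10%. Only a much noisier outcome would pull detection down, starting with the high-error scenario.

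Expect the real confounder to be flagged in essentially 100% of runs at both error levels.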